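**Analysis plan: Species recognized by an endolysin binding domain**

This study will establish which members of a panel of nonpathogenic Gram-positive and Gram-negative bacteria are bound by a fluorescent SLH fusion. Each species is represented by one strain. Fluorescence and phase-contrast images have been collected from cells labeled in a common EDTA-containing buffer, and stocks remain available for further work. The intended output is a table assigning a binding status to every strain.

Absence of fluorescence in EDTA can mean either that a strain never bound the probe or that treatment abolished binding, possibly by disrupting lipopolysaccharide or an S-layer. Existing dark samples will therefore be coded as unresolved. Because the sparse evidence cannot predict which strains are affected, all will be retested with an untreated counterpart, including presumed non-binders.

Washed exponential-phase cells will receive approximately 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4, with either no EDTA or 10 mM EDTA, for one hour at 37°C before two washes. Only cells intact by phase contrast will be scored. Positives must exceed the tag alone and a binding-site mutant confirmed inactive on the native host.

| Labeling | Assignment |
|---|---|
| Untreated only | Within range, EDTA-sensitive |
| Both conditions | Within range, consistent with an anchored ligand |
| Stronger with EDTA | Possibly masked or occupied sites |
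| Neither condition | No detectable binding to this strain |

Untreated labeling will be the primary outcome. We will infer neither ligand identity nor susceptibility to killing from these images.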